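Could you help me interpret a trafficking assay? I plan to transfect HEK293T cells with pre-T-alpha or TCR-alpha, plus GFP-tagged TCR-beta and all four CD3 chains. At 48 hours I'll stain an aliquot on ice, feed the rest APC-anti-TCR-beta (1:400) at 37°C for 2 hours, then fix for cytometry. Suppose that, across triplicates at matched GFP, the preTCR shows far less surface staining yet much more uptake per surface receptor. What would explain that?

Staining on ice counts receptors at the surface at one moment, while warm feeding counts those that pass through over two hours. A receptor stuck in the endoplasmic reticulum would score low on both. Low staining with high relative uptake means that receptors arrive but leave quickly, and matching GFP makes unequal expression an unlikely cause.

HEK293T cells do carry MHC class I, a proposed preTCR ligand, so could engagement be pulling the receptor in? That would require efficient binding by your particular beta chain, yet the proposed interaction is very weak and would act mainly at cell contacts. Pre-T-alpha also supports signalling and receptor turnover without needing a ligand. You would need MHC-deficient cells to claim strict ligand independence, but MHC is an unlikely source of so large a difference.

The best explanation is rapid constitutive endocytosis conferred by pre-T-alpha. The preTCR reaches the surface, captures antibody and is promptly internalized, keeping its surface pool small, while the alpha-beta TCR stays there much longer.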